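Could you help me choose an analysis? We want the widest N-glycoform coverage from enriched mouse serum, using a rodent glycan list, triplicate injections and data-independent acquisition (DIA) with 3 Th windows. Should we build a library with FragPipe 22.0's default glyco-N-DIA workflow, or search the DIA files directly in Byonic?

Your first option makes every identification meet one extra, absolute condition. Conditions that allow no exceptions discard true findings along with false ones. In maize, insisting that every fertile relative carry a candidate fertility mutation can exclude the right gene, because other mutations also restore fertility.

Your condition would be registration in UniMod, leaving the mouse repertoire looking artificially narrow. That workflow exports only glycans with UniMod identifiers, whatever list or number of runs you supply. Human plasma loses nearly half its identifications, though mouse serum may differ.

I would choose Byonic, with precursor mass and charge computed from MS1 and two precursors allowed per scan. Filter to a 1% false discovery rate and require repeat detection. Confirm its advantage on one serum pool, inspecting important glycan assignments, since extra matches alone don't prove them correct.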